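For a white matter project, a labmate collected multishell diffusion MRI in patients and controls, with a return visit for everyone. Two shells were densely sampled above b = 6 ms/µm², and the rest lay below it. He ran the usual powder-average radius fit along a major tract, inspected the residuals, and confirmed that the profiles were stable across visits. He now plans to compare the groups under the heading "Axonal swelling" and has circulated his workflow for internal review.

My main concern is that a larger fitted radius need not mean larger axons. Thick astrocyte or oligodendrocyte processes can also raise it, and would do so at every visit. Before comparing groups, please derive a second radius from the spherical variance (SV). It must equal your spherical mean (SM) radius if one axonal compartment explains the signal.

1. Keep segments without crossings or strong dispersion, which destroy SV. Confirm that extracellular signal is negligible and that the pulse duration δ greatly exceeds r²/D₀, taking D₀ ≈ 2.5 µm²/ms.

2. Run a Rician-likelihood harmonic fit to order six on every shell. SM and SV are the zeroth- and second-order coefficient norms relative to the unweighted image.

3. Average these within segments, targeting SNR of at least 100. Use simulated data to learn how much discrepancy your noise alone produces.

4. Fit the standard model at b ≤ 6 for the intra-axonal parallel diffusivity D∥.

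5. With b₁ < b₂, solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and then y = b^(3/2)·SV/(2bD∥ − 3). In κ = 7γ²G²δ/(48D₀), γ denotes the gyromagnetic ratio and G the gradient strength.

6. Test paired SM–SV differences segment by segment. Compute each participant's Lin concordance and accuracy (concordance over Pearson correlation), both across estimators and across visits. Passing means comparable agreement and no systematic offset.

7. Try to close any gap by sweeping D∥, which matters most, and D₀. Reject solutions that need implausible values, and examine whether the gap follows dispersion.

Should the difference persist, retitle the section "Effective MR radii" and present both. Please do not label SV the true axonal value. It discards somas but retains processes, so it is usually just less inflated. Nor would a gap prove gliosis, because glial relaxation and exchange rates are poorly known. Passing is necessary for your swelling interpretation, but insufficient alone.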